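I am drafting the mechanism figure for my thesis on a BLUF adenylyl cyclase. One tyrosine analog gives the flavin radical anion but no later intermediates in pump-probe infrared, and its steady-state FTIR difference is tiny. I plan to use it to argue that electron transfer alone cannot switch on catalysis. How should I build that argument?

The usual argument counts both spectra as evidence of inactivity, yet both can miss a working enzyme. Conversion too rare to see per pulse can accumulate under steady light, and protein already active in darkness cancels from difference FTIR.

Before drawing the figure, measure rates across ATP concentrations in continuous light and darkness, alongside wild type. Compare kcat, KM and absolute dark rates. Also look for a small flavin red shift under sustained illumination. If light stimulates turnover, undetected proton transfer remains possible, and this analog cannot establish your mechanism.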